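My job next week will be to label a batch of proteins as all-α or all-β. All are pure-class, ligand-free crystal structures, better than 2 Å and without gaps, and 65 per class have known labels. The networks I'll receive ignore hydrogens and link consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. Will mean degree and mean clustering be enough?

I need to think about what counts as a link. These two averages fail to separate the classes in Cα networks at 7.0–8.5 Å, and also when every heavy-atom contact within 5.0 Å is included. My networks will contain only chemical interactions, with hydrogen bonds cut off at 3.8 Å. That construction keeps the classes apart, so the two averages are enough and I can use the files as supplied.

For each protein, I'll count the links E and residues N and take k = 2E/N. For each residue, I'll count its d neighbours and the t links among them, then calculate 2t/[d(d−1)]. Averaging that over the residues gives C.

Next I'll fit a logistic regression with k and C as predictors and class as the outcome. My 65 examples per class are a workable number, and I expect to get around nine in ten right, or more. I'll apply the fitted model to the unlabelled proteins and hand back the more probable class for each.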